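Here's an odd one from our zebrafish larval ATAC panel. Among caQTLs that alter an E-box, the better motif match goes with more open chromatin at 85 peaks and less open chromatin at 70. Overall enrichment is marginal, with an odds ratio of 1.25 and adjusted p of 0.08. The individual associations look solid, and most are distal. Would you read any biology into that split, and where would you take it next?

Not yet. A split of 85 to 70 is compatible with a coin toss (p about 0.26), and with marginal enrichment, that is what you'd see if many of the E-box changes were bystanders. Solid associations establish the QTLs, but not that they act through the motif.

There is a plausible alternative, though. E-boxes bind activators such as MyoD and Neurod as well as repressors such as Snail and Zeb, and whole larvae mix the tissues that use them. Real, opposing effects could be cancelling, and enrichment in one tissue could be diluted by unused E-boxes elsewhere, so I'd ask whether anything independent predicts the direction.

- Clean up the set first. Keep variants inside the affected peak and in the credible set or tight LD with the lead. Check effect allele coding and correct mapping bias with WASP, which matters in polymorphic zebrafish. CTCF makes a good control, since its better match should mostly be more open.
- Assign all tested peaks to tissues using published single-cell ATAC from a similar stage. Retest enrichment per tissue, drawing both caQTLs and controls from that tissue's peaks, or muscle could look enriched just because its enhancers are rich in E-boxes. Stronger enrichment with consistent opening in muscle or neurons would be encouraging.
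- Split the E-boxes by their central two bases and flanks, and score with subfamily matrices. The prediction is that better Snail or Zeb matches close chromatin while better myogenic or proneural matches open it, although their preferences overlap.
- Rescan both alleles for other motifs, because weakening an E-box can create a site for something else.

With 155 peaks, choose just two or three comparisons beforehand, and define the groups without looking at direction. Then retest enrichment within each against matched distal non-QTL variants from the same peak set, correcting across all the tests.

If subtype or tissue predicts the sign, test three or four allele pairs from each class in transgenic reporters. F0 CRISPR knockout of the candidate factor in heterozygotes, followed by ATAC, is the more direct test, since the allelic imbalance should shrink. If every group stays near half and half, I'd report no consistent directional effect and move on to stronger motifs.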